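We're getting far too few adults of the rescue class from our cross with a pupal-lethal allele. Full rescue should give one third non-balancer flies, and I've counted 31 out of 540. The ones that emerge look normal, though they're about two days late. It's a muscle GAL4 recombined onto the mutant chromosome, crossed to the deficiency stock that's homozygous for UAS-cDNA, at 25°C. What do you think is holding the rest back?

Most likely the rescue is marginal, so only a few slow developers get through. Your 509 balancer flies predict about 255 of the rescue class, making 31 roughly 12% survival. I'd consider these causes, in order:

1. The driver is too weak or fades during metamorphosis. Try 29°C, a second UAS copy, or Mef2-GAL4 if that isn't already your driver.
2. Another tissue also needs the gene. Compare da-GAL4, and if that rescues better, try adding a neuronal driver to the muscle one.
3. Overexpression is toxic. Cross the driver to UAS-cDNA in a wild-type background, and if those progeny die or run late, drop to 18 to 22°C.
4. Slow larvae lose out to their siblings or miss your count. Use 24-hour lays, keep about 50 larvae per vial, and score until day 18.

The quickest next step is to run uncrowded crosses at 22, 25 and 29°C alongside mutants without the cDNA, using a Tb or GFP balancer to follow the rescue class. Death at the usual mutant stage suggests too little expression or the wrong tissue, while earlier death that worsens with warmth suggests toxicity.

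If nothing helps, try a genomic rescue construct and a second allele in place of the deficiency. These will help separate an inadequate cDNA isoform from the cost of losing neighbouring genes.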